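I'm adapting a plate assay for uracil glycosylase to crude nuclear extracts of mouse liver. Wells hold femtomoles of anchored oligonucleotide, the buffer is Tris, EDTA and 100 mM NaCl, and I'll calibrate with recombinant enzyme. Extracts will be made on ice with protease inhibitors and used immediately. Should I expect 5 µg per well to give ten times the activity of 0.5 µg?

**Top answer:** Degradation is the usual fear with liver, but fresh, cold extracts with protease inhibitors address that.

I'd look instead at everything else you increase tenfold. Unpurified material can inhibit a reaction that runs perfectly with clean components. In sequencing library preparation, for instance, USER II enzyme readily cuts adapter DNA in buffer, yet works poorly in an unpurified ligation, probably because of some unidentified carry-over.

Your extra cargo includes DNA-binding proteins, and there is very little DNA to go round. If they bury the substrate, 5 µg could give less cleavage than 0.5 µg, and you would badly underrate the liver.

Cultured-cell extracts behave this way, probably for that reason: activity is feeble and falls beyond about 0.5 µg, while competitor DNA makes it proportional to load. For liver it remains a suspicion. Start with 1 µg/ml herring sperm DNA throughout, and titrate it against 5 µg of extract, including a zero. Take the smallest dose giving maximal cleavage with unchanged standards, then check with an extract dilution series that activity tracks protein.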